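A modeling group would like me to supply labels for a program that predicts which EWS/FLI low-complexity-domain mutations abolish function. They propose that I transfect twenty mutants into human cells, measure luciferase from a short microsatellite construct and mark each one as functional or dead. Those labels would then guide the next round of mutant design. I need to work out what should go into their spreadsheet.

Whatever my labels get wrong, the program will learn. The mutant DAF would be marked dead from an isolated repeat and normal from the NR0B1 promoter in HEK293-EBNA cells, yet it is partly active in A673 sarcoma cells. Some of my twenty could be similarly ambiguous.

So I will measure each on the repeat and on about 1.6 kb of its native promoter, including the start site, with repeat-free controls for both. I need wild type, empty vector and an EWS-domain deletion too, at comparable expression. With F defined as firefly/Renilla relative to empty vector, (F_mutant − 1)/(F_wild-type − 1) is a reasonable value for each reporter's column.

Labels about function need more. A workable route is rescue in A673, the only line where bench experience finds it reliable. I would deliver shRNA on day 1, add mutants on day 5 and harvest for RNA sequencing on day 16. I would compare many targets against wild-type rescue, which itself restores only about three quarters, and test soft-agar growth separately.

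I will send two reporter columns and leave the function column blank until rescue supports it.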